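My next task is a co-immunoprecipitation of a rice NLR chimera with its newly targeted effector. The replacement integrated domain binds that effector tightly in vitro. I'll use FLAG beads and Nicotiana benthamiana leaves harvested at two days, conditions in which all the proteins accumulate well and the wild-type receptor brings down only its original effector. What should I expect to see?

I'd be attributing a whole protein's behaviour to one piece, which goes wrong whenever another piece can yield the same result. After a domain swap, an original effector can keep precipitating through the remaining receptor, despite no binding to the purified replacement and no response. Interpreting that band takes a domain deletion and an activation test.

For that to affect this blot, the shared regions would have to capture the new effector by themselves. Wild type contains all of them and doesn't capture it under these conditions. So I expect a band with the chimera and none with wild type. I'll run the ordinary side-by-side blot with inputs, and report a gained band as association conferred by the new domain.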